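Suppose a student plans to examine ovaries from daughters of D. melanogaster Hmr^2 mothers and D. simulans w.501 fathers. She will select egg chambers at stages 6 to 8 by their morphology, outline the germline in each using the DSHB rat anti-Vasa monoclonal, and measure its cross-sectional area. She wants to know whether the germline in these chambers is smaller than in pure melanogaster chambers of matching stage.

Question 1. When does this antibody give a misleading picture of ovaries from this cross?

It misleads when it is used to look for germ cells from the germarium through stage 3. It misses those cells, so occupied germaria appear empty and germ cell loss is overstated. Calling a germarium empty requires an anti-Vasa antibody validated against both parental species.

Question 2. Does any of the student's measurement fall within that range?

None of it does. She is measuring stages 6 to 8, and the monoclonal's signal in these hybrids begins after stage 3. Her pure melanogaster controls also stain normally. Because she selects chambers by morphology and draws no conclusion about germaria, unstained early cells affect neither her sample nor her measurements.

Question 3. How should she carry out the comparison?

She has no need for a replacement antibody or an extra validation experiment. She should stain both groups with the monoclonal as planned, outline the Vasa-positive region at a consistent focal plane, and compare the areas stage by stage.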